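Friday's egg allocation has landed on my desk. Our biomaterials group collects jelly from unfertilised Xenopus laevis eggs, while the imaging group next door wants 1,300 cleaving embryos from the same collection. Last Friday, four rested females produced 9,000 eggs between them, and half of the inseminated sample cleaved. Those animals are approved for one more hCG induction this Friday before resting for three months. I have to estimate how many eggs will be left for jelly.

The natural first move is to assume a smaller harvest, perhaps half, and set aside 2,600 eggs for imaging at last week's rate. That would probably misjudge both shares. Frogs brought back after a week still have plenty of oocytes to ovulate, so my best estimate remains 9,000. It is the ability to be fertilised that I should mark down.

My working cleavage rate is 0.65 × 0.50 = 0.325. Imaging therefore needs 1,300 / 0.325 = 4,000 eggs, which leaves about 5,000 for jelly. That is an average, and a poor layer could change it a lot.

I'll inseminate some of every clutch in separate dishes and delay committing the last collections to jelly until I have seen cleavage. None of this tells me whether the jelly itself changes.

The fertilisation penalty rests on thin evidence, so I may be giving imaging more than necessary. I'll record both Fridays' rates over several cycles, with rested frogs on the same day's sperm for comparison, and let our measured ratio set later allocations.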